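# Choosing hepatocyte medium for malaria liver-stage assays

## Helpful ingredients, poor cocktail

A cocktail designed to maintain host cells can serve a parasite poorly, even when several of its ingredients help individually. In primary human hepatocytes cultured for about a week before infection, the maintenance cocktail of forskolin, SB431542, IWP2, DAPT and LDN193189 poorly supports both the number and size of *Plasmodium falciparum* schizonts, the parasite's multiplying liver form. Yet IWP2, SB431542 and DAPT each improve on the base medium when added alone. Neither the cocktail's reputation for preserving differentiation nor the benefits of its ingredients is therefore enough reason to adopt it.

The cocktail shifts hepatocyte gene expression in some respects away from that of fresh cells, which is one possible explanation. The combined compounds might instead inhibit the parasite directly or stress the host nonspecifically. Whatever the cause, judge a medium by its effect on the parasite.

## Match one additive to your readout

Use serum-free Williams' E with B27 supplement as the base, and add a single compound. Each gives a partial benefit, so choose by what your assay measures. These concentrations work but are not established optima.

- The Wnt inhibitor **IWP2 (0.5 µM)** increases schizont size, DNA content and the maturation marker MSP1, without a clear gain in numbers.
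- The TGF-β inhibitor **SB431542 (10 µM)** mainly increases numbers and MSP1.
- The Notch inhibitor **DAPT (5 µM)** increases numbers and size.

A workable schedule is to treat from the day after plating, refresh daily and pause for a three-hour inoculation in medium containing 10% heat-inactivated human serum. Restore B27 medium and the additive afterward, because the IWP2 benefit disappears if infected cultures stay in conventional serum-containing medium.

## If you need a mixture

Run the mixture beside your preferred single additive, matching the hepatocyte donor, parasite batch and solvent. On day five after infection, compare schizont size and number per well to see whether the mixture costs you anything.

## Scope and default medium

The IWP2 benefit holds across several parasite strains, whereas the effects of the cocktail, SB431542 and DAPT are known mainly for strain NF175 at day five. Performance isn't established for smaller combinations, other doses, infection soon after plating, cryopreserved cells or other *Plasmodium* species. None of this argues against using the cocktail to maintain hepatocytes for other purposes.

For *P. falciparum* assays in week-old hepatocyte cultures, skip the full cocktail by default. Use B27 medium with IWP2 when size and maturation matter most, or with either SB431542 or DAPT when numbers do.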